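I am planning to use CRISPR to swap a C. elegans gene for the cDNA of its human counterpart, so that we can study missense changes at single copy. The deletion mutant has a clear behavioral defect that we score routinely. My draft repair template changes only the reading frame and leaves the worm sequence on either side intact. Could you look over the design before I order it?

Change the template first. A human cDNA between the native promoter and native 3′ UTR can integrate correctly, be transcribed and still act like a deletion, even when the protein can substitute. Build native promoter, GFP::T2A, in-frame cDNA with its stop codon, then the unc-54 3′ UTR, and keep the selection cassette downstream. Copy all of this, because the evidence comes only from PTEN at daf-18 and the decisive element is unknown. Confirm rescue beside wild type and a matched null before making variants. Avoid this layout if native 3′ UTR regulation is essential.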